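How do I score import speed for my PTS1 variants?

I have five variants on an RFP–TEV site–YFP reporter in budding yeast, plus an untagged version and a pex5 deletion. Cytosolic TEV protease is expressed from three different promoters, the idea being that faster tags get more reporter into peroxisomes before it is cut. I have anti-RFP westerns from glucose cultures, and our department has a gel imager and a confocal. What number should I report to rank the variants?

Measure how much RFP is inside the peroxisomes of live cells. Only RFP that was still attached to the tag can get there, and it stays even if it is cut later.

That later cutting is the trouble with westerns. Peroxisomes can import assembled complexes, so TEV probably hitches a ride on the reporter. Bands can then look alike for tags whose imported fractions differ tenfold. The mechanism is inferred, but you can look for the undercount by measuring the same cultures both ways.

Use the confocal at 100× with fixed, nonsaturating settings. Segment on YFP, subtract background, and take B = mean peroxisomal RFP / mean cytosolic RFP.

Report f = Bv/(Bv + 1 − v), where v is the fraction of cell volume occupied by peroxisomes, about 0.0085. By this formula, spots ten times brighter than the cytosol hold only about 8% of the RFP. Absolute values are rough, but the order holds if your strains share v.

Higher f means faster import at a matched protease level that leaves both pools measurable. Your untagged and pex5 controls should be diffuse, and protease-free cells should be punctate.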